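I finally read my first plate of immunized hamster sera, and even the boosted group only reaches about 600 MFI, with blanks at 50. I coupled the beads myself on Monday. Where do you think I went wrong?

My first suspect is the detection antibody, so your coupling may be fine. Anti-mouse and anti-rat reagents often bind hamster IgG poorly, and Syrian and Armenian hamsters differ too. Use a PE conjugate raised against your species, starting at 2 to 4 micrograms per mL.

To check the beads, stain them with a known antibody against the antigen or its tag, plus its matching secondary. A strong signal clears the coupling. If it is weak, recouple at about 5 micrograms per million beads with fresh EDC and sulfo-NHS, after removing any Tris, glycine, azide or carrier protein from the antigen.

On the same plate, titrate boosted and preimmune sera from 1:50 to 1:50,000. A signal that rises on dilution means the serum was too concentrated. Active complement can block detection in some assays, so also compare aliquots of both heated at 56°C for 30 minutes, and keep that step only if it separates them better. If everything stays low, check by ELISA that the animals responded.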